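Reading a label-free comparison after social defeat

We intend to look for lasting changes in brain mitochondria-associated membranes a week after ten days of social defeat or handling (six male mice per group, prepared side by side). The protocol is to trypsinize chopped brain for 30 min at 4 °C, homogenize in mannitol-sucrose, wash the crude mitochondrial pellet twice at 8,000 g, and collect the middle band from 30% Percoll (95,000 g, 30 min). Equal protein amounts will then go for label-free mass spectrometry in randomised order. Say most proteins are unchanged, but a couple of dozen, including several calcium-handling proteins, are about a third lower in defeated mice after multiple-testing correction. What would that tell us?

I'll start with whether anything runs short. A mouse brain contains roughly 40 to 50 mg of protein, perhaps 5 to 10 mg reaches the crude mitochondrial pellet, and the final band might hold a few hundred micrograms. That should neither overload an ordinary gradient nor limit an analysis needing about a microgram per injection.

My main concern is that the band will also contain synaptic membranes, myelin and mitochondria, and that defeat might change what is recovered. Equal loading cancels a difference in total yield, so only a change in the mixture matters. To lower a protein by a third, its carrier membrane's share would have to fall by about a third. That should drag down hundreds of companion proteins, whereas I see a couple of dozen against a stable background. Side-by-side preparation makes a systematic handling difference less likely still. Selective loss of a minor vesicle population remains possible, but the hits should then cluster in one compartment, which I can check in the same data.

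I also wonder about trypsin, which is perhaps five to ten times slower at 4 °C than at 37 °C but still active. During the incubation it mostly meets cell surfaces, although carryover could clip exposed proteins after homogenization. Both groups get the same exposure, so I would expect some shared loss of coverage, with little reason for a consistent one-third difference.

I would therefore read this as a real, selective reduction of those proteins in the membrane-enriched fraction, present a week after defeat in male mice. It makes altered calcium handling at ER-mitochondria contacts a reasonable hypothesis, without establishing altered calcium flux or fewer contacts. I would confirm the leading hits in both the fraction and the whole homogenate, alongside compartment markers, to distinguish lower overall abundance from redistribution.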